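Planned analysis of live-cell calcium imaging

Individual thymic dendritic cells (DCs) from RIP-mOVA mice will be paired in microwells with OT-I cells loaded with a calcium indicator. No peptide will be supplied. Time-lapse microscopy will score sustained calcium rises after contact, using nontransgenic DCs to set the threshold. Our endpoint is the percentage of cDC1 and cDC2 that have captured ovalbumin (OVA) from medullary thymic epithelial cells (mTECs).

Scoring every activating DC as a capture event would miscount any that synthesize OVA. That possibility is real in RIP-mOVA, where conventional RT-qPCR shows Ova RNA in multiple medullary antigen-presenting subsets. Single-cell imaging cannot reveal the peptide's origin.

We will therefore sort cDC1, cDC2 and mature mTECs for Ova RT-qPCR before imaging, including no-reverse-transcriptase controls, nontransgenic controls and an epithelial marker for carryover. If controls are clean and only mTECs are positive, strand testing is unnecessary, and activating DCs will be scored as having acquired OVA from an unspecified source.

DC signal above carryover might reflect either antisense RNA or genuine expression. It will prompt RT-qPCR specific for each strand, with a no-primer reverse transcription control, and sense Ova in situ hybridization with cell markers. How conclusive these will be is uncertain.

Unless sense expression is excluded in positive DCs, we will label the endpoint "percentage presenting" and pursue capture in RIP-OVAhi, whose signal is limited to mature mTECs, provided secreted OVA answers our question.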